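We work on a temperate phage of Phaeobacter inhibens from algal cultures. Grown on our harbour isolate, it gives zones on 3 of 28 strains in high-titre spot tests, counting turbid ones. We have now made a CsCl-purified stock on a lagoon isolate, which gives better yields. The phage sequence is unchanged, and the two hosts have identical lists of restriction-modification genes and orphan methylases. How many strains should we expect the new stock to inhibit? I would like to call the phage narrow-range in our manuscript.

Hold off on that description. Three of 28 describes the harbour-grown stock and is a poor forecast for the lagoon-grown one. You could see three again, or fewer, but ten or even twenty is plausible, because the last host can change spot range severalfold.

None of your checks excludes this. Standard sequencing misses DNA methylation, the suspected cause. A gradient leaves packaged DNA as it was, and gene lists do not tell you what host or phage methyltransferases actually do in each strain. Here is what I would do.

1. Grow the same plaque-purified phage on both isolates, and treat the products as separate stocks.
2. Spot them beside each other on all 28 strains, at equal titre and in triplicate. Record clear, turbid and absent zones. This comparison matters most.
3. Calculate Dice similarity as 2c/(a+b), with a and b the two stocks' positive counts and c their shared positives. When comparing with other phages, credit genotype only if the propagation host is the same.
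4. For an advance estimate, see how other phages shift between these two hosts. Without that information, keep the wide interval. The evidence is too narrow to supply a multiplier for Phaeobacter, and strains without the receptor should remain resistant.
5. If the patterns differ, repeat with both stocks gradient-purified to remove soluble inhibitors. Check reads from both for mutations and host-derived prophages.
6. Plate dilutions on the positive strains, since a zone need not mean replication. Efficiency of plating is the titre on each strain divided by the titre on a common reference.
7. Regrow each stock on the opposite isolate. A range that switches with the host points to a reversible, non-genetic change. Examine native DNA modifications before naming methylation as its cause.

In the manuscript, give both ranges, each with its propagation host.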